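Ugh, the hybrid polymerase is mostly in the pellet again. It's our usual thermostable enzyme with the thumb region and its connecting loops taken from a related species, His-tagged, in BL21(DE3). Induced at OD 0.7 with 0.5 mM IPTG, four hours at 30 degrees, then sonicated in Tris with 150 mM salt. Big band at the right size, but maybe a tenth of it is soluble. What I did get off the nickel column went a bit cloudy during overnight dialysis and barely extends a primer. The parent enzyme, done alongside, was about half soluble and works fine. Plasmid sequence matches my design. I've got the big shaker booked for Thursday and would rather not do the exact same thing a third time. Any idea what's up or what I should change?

My best bet is that the new thumb packs badly against the rest of the enzyme. Insolubility, clouding and weak activity together, beside a healthy parent, suggest a folding defect that gentler expression may only partly fix.

Before Thursday, heat some soluble hybrid and parent at 70 degrees for 15 minutes, spin, and run the supernatants on a gel. If only the hybrid disappears, prioritise redesign. If it survives, expression and buffer are better suspects. Compare primer extension using equal amounts of freshly spun protein, at a lower temperature too if the donor is less thermophilic.

On Thursday, cool the cultures and induce with 0.1 mM IPTG overnight at 16 to 18 degrees. Lyse and purify in 500 mM NaCl with 10% glycerol, and replace dialysis with a desalting column into 300 mM salt, glycerol, 1 mM DTT and 0.1 mM EDTA. Assay immediately, keeping salt carryover low. An MBP fusion is another option, though it can keep dead protein soluble.

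Meanwhile, inspect an AlphaFold model over the parent structure for lost contacts and clashes. I'd order primers now for one version that restores the parent's connecting loops and another with the joins moved to conserved positions where both structures superimpose. If cold expression gives soluble but inactive enzyme, go straight to those.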